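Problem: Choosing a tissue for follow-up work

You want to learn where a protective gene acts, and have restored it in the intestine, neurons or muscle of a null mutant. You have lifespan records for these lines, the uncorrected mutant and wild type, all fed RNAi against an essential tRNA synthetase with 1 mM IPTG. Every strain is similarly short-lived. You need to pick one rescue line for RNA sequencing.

Postpone the choice. Rescue is measurable only when wild type outlives the mutant, and heavy knockdown can erase that gap by overwhelming even intact protection.

Retest those two strains at 0.1, 0.25 and 1 mM IPTG, each with matching empty-vector controls, since no concentration is proven for every clone. Select induction that trims wild-type lifespan by roughly 15–20%, and confirm that the mutant now fares worse. Only then rerun the tissue lines under that condition, and sequence the one that best closes the gap.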